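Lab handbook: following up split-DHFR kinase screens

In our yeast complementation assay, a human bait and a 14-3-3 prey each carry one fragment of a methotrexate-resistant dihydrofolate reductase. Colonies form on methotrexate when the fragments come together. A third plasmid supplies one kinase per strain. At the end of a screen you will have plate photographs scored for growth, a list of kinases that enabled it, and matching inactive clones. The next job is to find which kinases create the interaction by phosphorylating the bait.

1. Replate every hit beside its inactive clone and a control lacking the prey. Discard hits that fail to repeat or grow without prey, since they do not report the interaction.

2. Keep hits whose inactive clone grows, and log their phosphorylation status as undetermined. This is the decision that matters most. As in a two-hybrid assay, survival needs only enough reporter activity. A kinase that links bait to 14-3-3 can supply that by contact alone, hiding any effect of the phosphate it also adds. There is no reliable figure for how often this occurs, so test each case.

3. Check whether the active and inactive kinase co-immunoprecipitate with the prey. Association supports a possible bridge, but is no reason for removal, because one enzyme can do both jobs.

4. For every retained hit, transfect mammalian cells with bait plus active kinase, inactive kinase or empty vector. Blot for comparable expression, since a poorly expressed mutant can imitate a need for catalysis.

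5. Immunoprecipitate the bait and divide its phosphoprotein stain intensity by its total protein intensity. This corrects for recovery and needs no knowledge of the site.

6. Incubate equivalent lysates with recombinant prey on beads, and express bound bait relative to input. This graded measurement can reveal differences that colony survival conceals.

7. Advance kinases whose active form exceeds both controls in both assays, beyond replicate variation, however the inactive clone grew. Enter the rest as "not detected", because a heavily phosphorylated bait can obscure one new site.

8. Titrate active and inactive kinase in a functional assay. Begin with those that required activity in yeast and did not bind prey, as they have the fewest competing explanations.

9. Describe the results as candidates, because they rest on overexpression. Use a non-phosphorylatable bait to establish the site, purified proteins to show direct transfer, and perturbation of the native kinase to test physiological relevance.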